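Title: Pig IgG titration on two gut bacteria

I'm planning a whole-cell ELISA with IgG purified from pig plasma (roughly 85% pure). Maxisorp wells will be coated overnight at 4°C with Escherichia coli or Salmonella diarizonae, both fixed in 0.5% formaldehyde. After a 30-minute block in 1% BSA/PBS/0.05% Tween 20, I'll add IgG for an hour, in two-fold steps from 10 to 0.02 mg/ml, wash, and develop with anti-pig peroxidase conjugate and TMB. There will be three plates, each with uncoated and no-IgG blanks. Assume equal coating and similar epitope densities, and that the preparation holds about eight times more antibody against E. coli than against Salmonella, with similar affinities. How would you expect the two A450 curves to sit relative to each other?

Let's start with what the wells see. With equal coating, epitope density and affinity, binding depends on the concentration of specific antibody. Any given amount of total IgG supplies eight times more against E. coli, so we need eight times more IgG to get the same signal on Salmonella. That is three of our two-fold steps.

Now, 10 mg/ml is a lot of IgG, and we should ask whether it simply sticks to plastic or fixed cells. Some will, especially in the top few wells after a short block. To erase the difference, though, sticking would have to dominate across the informative part of the series. If roughly 0.1% of the IgG recognises E. coli, we have about 10 µg/ml of specific antibody at the top and 20 ng/ml at the bottom, which is normally still detectable. Specific binding should therefore persist as weak sticking dilutes away. Neither organism is expected to carry a strong Fc binder like staphylococcal protein A. Uncoated wells given the same IgG dilutions will show us the plastic background, although they won't fully mimic a cell surface.

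We should also ask whether everything saturates. On the same rough estimate, the top wells may well exhaust the epitopes or the TMB reading range. But our series spans about 500-fold, and Salmonella would see only a few ng/ml of specific antibody at the bottom, so we should see the curves separate. The 85% purity affects both concentration axes equally.

So, plotting A450 against log IgG concentration, we expect similarly shaped curves, with E. coli shifted about eight-fold, or 0.9 log units, toward lower concentrations. E. coli at 0.04 mg/ml should read about like Salmonella at 0.31 mg/ml. E. coli will read higher through the rising portion, and the curves should converge toward a similar plateau at the top. We should measure that horizontal shift at matched, background-corrected absorbance.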